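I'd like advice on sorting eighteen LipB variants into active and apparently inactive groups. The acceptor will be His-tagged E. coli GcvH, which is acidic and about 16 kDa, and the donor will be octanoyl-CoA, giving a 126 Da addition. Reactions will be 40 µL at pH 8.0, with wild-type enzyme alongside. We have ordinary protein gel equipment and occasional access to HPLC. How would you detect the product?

Notice that you want to detect a tiny addition to a small, acidic protein. It is natural to discard any method thought of as sorting by size. Yet SDS gels sort such proteins unpredictably, because they pick up the detergent poorly, and a negligible change in mass needn't mean a negligible change in position.

Ruling those gels out would send your screen to scarce HPLC slots or to a 12% native gel, where the poorer separation could hide a weakly active variant.

Use 12% SDS-PAGE. For reasons still unproven, octanoylated GcvH forms its own band below the apo protein. Start with 5 µM enzyme, 25 µM GcvH and 75 µM donor at 30 °C. At 15, 30 and 120 minutes, transfer aliquots into SDS loading buffer, to 1×, and keep them at −20 °C. First tune the loading and run time until apo protein mixed with the wild-type endpoint gives a clear doublet. Then run the variants with apo and no-enzyme lanes, and count as active those that produce the lower band.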